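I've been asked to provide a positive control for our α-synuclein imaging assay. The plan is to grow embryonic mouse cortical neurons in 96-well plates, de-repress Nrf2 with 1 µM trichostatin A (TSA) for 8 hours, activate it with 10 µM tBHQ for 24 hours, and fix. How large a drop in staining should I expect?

I'd be switching on a defence with something that is itself an insult. When a tool does harm of the kind its target relieves, the readout shows only the balance. These neurons have weak antioxidant defences, tBHQ stresses them from about 10 µM, and oxidative stress promotes α-synuclein aggregation. Cancellation is an unproven explanation, but the outcome is known: Nrf2 targets can rise while α-synuclein barely moves. I'd see almost no drop, and might blame a good assay.

So I need to choose the activator by neuronal stress at equal Nrf2 activation. I'll treat for 8 hours, match doses by Srxn1 induction in astrocytes, and compare the stress gene Jun in astrocyte-free neurons, checking survival at 24–48 hours. CDDO-TFEA at 250 nM matches 50 µM tBHQ without raising Jun or killing neurons, and does lower α-synuclein after TSA. Once I've confirmed that window in our cells, it will be my control, in neurons overexpressing α-synuclein or seeded with fibrils, since normal endogenous staining is spared.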